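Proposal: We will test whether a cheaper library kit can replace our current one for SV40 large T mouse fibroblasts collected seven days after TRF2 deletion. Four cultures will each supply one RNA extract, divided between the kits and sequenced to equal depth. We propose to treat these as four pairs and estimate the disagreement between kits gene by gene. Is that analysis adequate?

Review: These cells combine a blocked pathway with a powerful stimulus. A block that only reduces activity can let a substantial response through, which misleads anyone counting on silence. Large T restrains p53 without removing it, and sustained telomere uncapping induces p53 targets in such fibroblasts, probably through the activity that remains.

To mislead here, however, that response would have to differ between the things being compared. Both kits receive the same extract. However far Cdkn1a rises in a culture, it rises equally in both aliquots.

The line should not be described as p53-null, but this comparison makes no such assumption. Keep the four pairs, include extract as a blocking factor, and estimate the kit effect as proposed. No p53 control is needed.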